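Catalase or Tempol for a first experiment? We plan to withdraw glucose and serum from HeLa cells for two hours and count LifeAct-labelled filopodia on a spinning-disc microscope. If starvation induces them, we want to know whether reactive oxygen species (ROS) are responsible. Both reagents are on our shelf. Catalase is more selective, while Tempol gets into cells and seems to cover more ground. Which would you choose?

Best answer: Look at what each leaves behind, because both work by changing one substance into another. Such a reagent only switches off a signal if its product is inactive. When the product is the messenger, the response can persist or grow.

Catalase turns H₂O₂ into water and oxygen. Tempol mimics superoxide dismutase, turning superoxide into H₂O₂. If peroxide is what your cells respond to, Tempol could leave the counts high, and you would wrongly cross ROS off your list.

In starved U2OS cells, the antioxidant propyl gallate at 20 µM actually increases filopodia, probably through this same conversion outside the cell, and catalase eliminates the increase. For Tempol in HeLa cells that is only a suspicion, but it's enough to decide your order of work.

Start with catalase. The U2OS doses are 60 µg/mL catalase during starvation and, for the converse test, 0.2 mM H₂O₂ in complete medium for two hours. For your line, titrate peroxide to an effective, nontoxic dose, and confirm that your catalase blocks it. Suppression by catalase together with induction by peroxide supports an extracellular H₂O₂ signal, though a failure of catalase leaves intracellular ROS possible. If you then try Tempol, run it on fed cells, starved cells and starved cells with catalase, to see whether any increase disappears with the peroxide.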